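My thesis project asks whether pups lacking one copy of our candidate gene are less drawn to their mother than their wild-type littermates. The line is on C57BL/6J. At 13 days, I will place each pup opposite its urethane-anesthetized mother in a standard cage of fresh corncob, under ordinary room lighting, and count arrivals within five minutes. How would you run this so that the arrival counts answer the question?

Most 13-day-old mouse pups on entirely clean bedding freeze and never reach their mother, according to those who run this test. Your two genotypes could therefore look alike simply because neither moves. Give every pup a new floor of 30 cc of its litter's soiled bedding blended with 100 cc of clean corncob. About nine in ten normally reared pups approach on that blend, though the case for it is hands-on experience and not a controlled comparison. Use it for both genotypes, and report immobility separately from your arrival counts.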